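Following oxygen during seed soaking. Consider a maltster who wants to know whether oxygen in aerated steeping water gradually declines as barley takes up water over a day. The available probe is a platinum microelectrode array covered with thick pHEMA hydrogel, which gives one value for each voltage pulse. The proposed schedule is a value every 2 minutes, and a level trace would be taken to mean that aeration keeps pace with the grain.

Frequent pulsing makes such probes read progressively higher in air-saturated buffer, by roughly two thirds after a day at 2-minute intervals. Similar growth during steeping would conceal a real decline. Hourly pulsing cuts the drift in buffer about twentyfold, making it the sensible starting schedule. Steeping water also contains protein that can foul the probe, so assume that drift there could run either way. The maltster should read hourly, measure the probe's net change in air-saturated phosphate-buffered saline before and after, and judge any trend against that change.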